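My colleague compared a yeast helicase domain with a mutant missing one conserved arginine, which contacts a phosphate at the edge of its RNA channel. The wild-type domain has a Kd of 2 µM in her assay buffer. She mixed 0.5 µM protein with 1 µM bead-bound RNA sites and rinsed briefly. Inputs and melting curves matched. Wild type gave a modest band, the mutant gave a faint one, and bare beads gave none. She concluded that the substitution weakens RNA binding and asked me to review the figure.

Her reading is sound. Losing a single backbone contact can go unnoticed when a long channel binds tightly and the reagents are far above Kd. In that situation, the other contacts keep nearly all the protein bound.

Here the wild-type Kd is 2 µM, which exceeds both reagent concentrations, so binding is already marginal. To confirm this, take total protein P, total sites R and S = P + R + Kd, and evaluate [S − sqrt(S² − 4PR)]/(2P). Only about 30% of wild-type protein is bound before the rinse. A fivefold weaker mutant, for example, would reach about 9%, and faster release during rinsing would widen the gap. A faint band is a reasonable consequence of losing this contact.

She should normalize each band to its input, repeat the experiment as usual and report reduced binding. Her controls argue against unequal loading, unfolding and sticking to beads. The effects of such substitutions vary between labs and proteins, so she should run a titration before quoting a fold change in affinity.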